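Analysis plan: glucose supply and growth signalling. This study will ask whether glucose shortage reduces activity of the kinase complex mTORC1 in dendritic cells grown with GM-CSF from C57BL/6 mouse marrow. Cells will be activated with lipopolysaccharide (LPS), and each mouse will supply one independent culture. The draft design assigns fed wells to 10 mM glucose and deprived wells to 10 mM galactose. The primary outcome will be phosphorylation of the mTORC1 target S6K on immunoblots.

The deprived wells in the draft still contain a sugar. In LPS-activated dendritic cells of this type, galactose neither inhibits mTORC1 nor activates the energy sensor AMPK, while reduced glucose does both. The draft would therefore give a false negative, and a glucose series will replace it.

After 8 hours in 100 ng/ml LPS, cells will be washed and held for 20 hours in 10, 3, 1, 0.3 or 0 mM glucose without another sugar. The base will be glucose-free RPMI containing 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Fed wells given 20 nM rapamycin will define complete inhibition.

Phosphorylated S6K and S6 will report mTORC1, and phosphorylated acetyl-CoA carboxylase will report AMPK. Each signal will be divided by its total protein and expressed relative to the same mouse's 10 mM sample. Because the series cannot distinguish glucose sensing from lack of fuel, effects will be attributed simply to shortage.

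We will report the concentration range over which S6K phosphorylation falls, using only conditions in which cells remain viable.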